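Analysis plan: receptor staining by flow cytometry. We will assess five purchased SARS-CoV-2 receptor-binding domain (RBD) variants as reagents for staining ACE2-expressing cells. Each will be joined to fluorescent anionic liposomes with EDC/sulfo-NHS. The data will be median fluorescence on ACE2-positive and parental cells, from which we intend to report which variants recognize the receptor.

The attachment step will be amended, because direct coupling can leave a functional RBD without signal even when a close relative with identical lysines binds. All five variants will be obtained with the same biotinylated C-terminal Avi-tag and loaded equally onto portions of one streptavidin-liposome batch. Any variant that is dark after direct coupling will be titrated, uncoupled, in an ACE2 ELISA beside a working variant, with shared-tag detection and blocker-only wells. If both bind, we will suspect the coupling. Reported comparisons will come from the Avi-tagged set.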